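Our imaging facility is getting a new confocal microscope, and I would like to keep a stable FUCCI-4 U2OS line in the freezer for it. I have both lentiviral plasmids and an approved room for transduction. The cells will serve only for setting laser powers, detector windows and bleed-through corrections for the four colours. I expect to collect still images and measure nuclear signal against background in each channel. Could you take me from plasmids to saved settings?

The standard route is to package both plasmids unchanged, and its weakness is that H1-Maroon1 may slow the growth of stably transduced U2OS. That matters when a line will be used to time the cell cycle, and for such work the marker is best deleted first. Your line is only for setting up channels. A slower cycle would not alter the emission spectra, and you need Maroon1 present to adjust the far-red detector. Keep all four reporters and proceed as follows.

1. Verify both plasmids and package each separately under your approved lentiviral procedure.

2. Transduce U2OS with both preparations. Keep some untransduced cells for measuring autofluorescence, and some that receive each vector alone.

3. Expand the doubly transduced culture and enrich for cells expressing both vectors. Remember that the Cdt1, SLBP and Geminin signals rise and fall through the cycle, so a good cell need not show every colour at once. Freeze several early vials.

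4. Plate an unsynchronised, subconfluent culture on the glass and in the medium that your users normally choose. A mixture of phases will give you bright and dim nuclei for each cycling reporter.

5. Choose excitation lines and detection windows for the cyan, green, orange and far-red proteins. Acquire neighbouring colours sequentially to reduce cross-talk.

6. Adjust power and gain so that the brightest nuclei stay below saturation and dim positive nuclei stand clear of the untransduced background.

7. Measure bleed-through with cells transiently expressing each fluorescent protein alone, because each FUCCI-4 vector carries two colours. After subtracting background, divide the signal in each unwanted channel by the signal in the intended one, and enter those ratios in the unmixing matrix.

8. Apply the correction to several fields of the four-colour line, and save the powers, gains, windows and matrix as the facility's FUCCI-4 preset.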